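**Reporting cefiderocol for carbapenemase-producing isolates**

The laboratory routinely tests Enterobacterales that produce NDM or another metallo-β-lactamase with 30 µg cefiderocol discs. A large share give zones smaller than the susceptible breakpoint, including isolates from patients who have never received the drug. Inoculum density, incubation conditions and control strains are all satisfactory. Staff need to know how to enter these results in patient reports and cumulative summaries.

Confirm every resistant or uncertain disc result by microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth before reporting or counting it. Include zones below the area of technical uncertainty, because these can also be falsely resistant in this group of organisms. Retesting only borderline zones can leave resistance greatly overstated, and passing controls do not exclude the problem.

Mark the results as pending in the meantime. Enter a minimum inhibitory concentration at or below 2 mg/L as susceptible and a higher one as resistant, after checking the breakpoint table in force.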